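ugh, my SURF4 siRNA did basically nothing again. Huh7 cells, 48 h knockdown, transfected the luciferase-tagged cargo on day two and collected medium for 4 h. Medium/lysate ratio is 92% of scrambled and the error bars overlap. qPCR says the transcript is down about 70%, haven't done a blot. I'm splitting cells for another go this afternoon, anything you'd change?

My best bet is that too much SURF4 protein remains, since a 70% transcript drop at 48 h can leave plenty of receptor. Reverse transfect today with 10 to 20 nM siRNA, repeat at 48 h, add cargo at 72 h and collect at 96 h. Seed spare wells for a blot, and don't boil those samples, because SURF4 can aggregate.

Overexpressed cargo may also be leaving by bulk flow, so try a quarter of the DNA. Wash well and collect at 1, 2 and 4 h to catch a delay.

Check endogenous ApoB in the same medium. If it drops while your reporter doesn't, the knockdown works, and your cargo either doesn't need SURF4 or has its sorting signal masked, especially by an N-terminal tag. If SURF4 protein persists, switch siRNA or use a CRISPR pool.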